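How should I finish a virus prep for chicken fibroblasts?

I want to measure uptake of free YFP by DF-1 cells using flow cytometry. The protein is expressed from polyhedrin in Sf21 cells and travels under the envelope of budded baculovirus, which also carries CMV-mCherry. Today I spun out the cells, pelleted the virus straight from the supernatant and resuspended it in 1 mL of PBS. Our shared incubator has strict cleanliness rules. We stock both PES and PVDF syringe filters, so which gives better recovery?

**Best answer:** Use neither on this tube. Once the virus is concentrated, filtration can sharply cut delivery of free protein even though nearly all the titre survives. Your mCherry result would suggest excellent recovery while the fibroblasts received little YFP. Envelope shearing is the suspected explanation, and no pore size is known to be safe.

Dispense what you have into sterile tubes in the hood. Culture a sample before using the shared incubator, and start again if anything grows. Next time, put the clarified supernatant through 0.45 µm PVDF before pelleting and stay aseptic afterwards. That batch will still need a contamination check.

To assess recovery, spin serial dilutions onto HEK293T cells at 600 × g for 30 minutes, with DF-1 cells alongside. Measure YFP at 4–8 hours and mCherry at 24 hours.

If your rules demand a final filtration, try it on one portion and compare that with the remainder at the same non-saturating transducing dose. The drop in cellular YFP, with mCherry unchanged, shows what it costs you.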